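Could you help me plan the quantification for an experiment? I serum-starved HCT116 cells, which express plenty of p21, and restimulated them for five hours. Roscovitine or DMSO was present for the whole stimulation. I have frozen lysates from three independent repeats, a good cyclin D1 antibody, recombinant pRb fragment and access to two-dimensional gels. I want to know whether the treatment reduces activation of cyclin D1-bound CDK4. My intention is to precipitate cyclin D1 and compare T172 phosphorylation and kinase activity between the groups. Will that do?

Yes, the cyclin D1 pull-down suits this question.

It can mislead when cells have received palbociclib. That drug suppresses cellular pRb phosphorylation while cyclin D1 precipitates keep their T172 phosphorylation and activity. It should wash off the beads, and it apparently leaves active complexes free of p21, so the decrease appears in p21 precipitates instead.

Your cells received roscovitine, which inhibits CDK2 and has little direct effect on CDK4. When it is present throughout stimulation in p21-expressing cells, the loss of T172 phosphorylation shows up in cyclin pull-downs. Washing cannot restore a phosphate that was never added. Go ahead as follows.

1. Thaw the lysates on ice with protease and phosphatase inhibitors present, and match the protein input across samples.
2. Precipitate cyclin D1 from each, with a nonspecific IgG control for background. Wash all samples identically and divide the beads.
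3. Incubate one portion with ATP and the pRb fragment, keeping the reaction in its linear range. Blot for phosphorylated substrate, CDK4 and cyclin D1.
4. Subtract the IgG background and divide the substrate signal by recovered CDK4. Report recovery as well, so that fewer complexes are not mistaken for less active ones.
5. Run the other portion on two-dimensional gels and blot for CDK4. Divide the most acidic spot, which is the T172-phosphorylated form, by the sum of all CDK4 spots.
6. Express both measures relative to DMSO within each repeat, and show all three repeats.

If both measures fall, conclude that roscovitine reduced activation of cyclin D1-bound CDK4. That describes an effect on the activation of the kinase and does not imply that the compound binds it. You do not need additional pull-downs to support this reading.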